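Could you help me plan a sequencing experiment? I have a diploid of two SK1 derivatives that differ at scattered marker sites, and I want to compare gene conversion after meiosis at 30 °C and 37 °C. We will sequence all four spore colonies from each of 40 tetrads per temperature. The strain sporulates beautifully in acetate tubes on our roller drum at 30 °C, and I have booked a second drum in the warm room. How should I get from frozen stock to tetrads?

Most people would put the same tubes on the warmer drum. However, 37 °C is near SK1's upper limit, where liquid cultures may yield hardly any asci even though most cells can sporulate on agar. You might then retreat to a cooler temperature or a brief heat pulse, and either would change your question. Keep 37 °C and use plates. Put the 30 °C controls on plates too, so that only temperature differs.

1. Grow at least three independent colonies overnight at 30 °C, each in 5 mL YPD. You need no acetate pregrowth.
2. Spin gently for two minutes and resuspend each pellet in 450 µL sterile water.
3. Spread 150 µL per plate of 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. Incubate plates from every colony at both temperatures for ten days. Harvest earlier only if your own time course supports it.
5. Scrape a quarter of each lawn into 1 mL water with a bent pipette tip. Leave the counting sample undigested and score it within three days.
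6. Count at least 200 cells twice. Efficiency is asci divided by the sum of asci and unsporulated cells. Tally four-spored asci separately, because heat can increase the share with only one or two spores.
7. Dissect about 24 tetrads per temperature to check viability, bearing in mind that this tells you nothing about incomplete asci.

To estimate how many cells to search, divide the tetrads required by their fraction of all cells. If that fraction were 0.2, finding 40 would mean searching about 200 cells. Allow extra, since you need all four spores to grow.

The direct evidence covers few strains, and the reason the plate procedure works is unsettled. Run a tube alongside your first hot plates and confirm which gives your derivative more tetrads before you book the sequencer.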